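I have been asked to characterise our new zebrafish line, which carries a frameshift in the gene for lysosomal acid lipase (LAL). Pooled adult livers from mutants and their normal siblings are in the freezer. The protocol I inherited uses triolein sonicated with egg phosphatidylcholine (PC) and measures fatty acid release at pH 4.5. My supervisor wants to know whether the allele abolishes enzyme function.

That substrate could make a true null look normal. LAL works poorly without negatively charged phospholipid, while other acid lipases carry on, so deficient mouse liver can roughly match wild type. I will emulsify 300 µM triolein with 45 µM PC/phosphatidylinositol (3:1 molar), keeping plain PC for examining the other enzymes. I cannot assume fish behave like mice, so I will try both emulsions on each pool, with and without the LAL inhibitor Lalistat 2. A null should lack the inhibitor-sensitive activity that I first confirm in its siblings.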